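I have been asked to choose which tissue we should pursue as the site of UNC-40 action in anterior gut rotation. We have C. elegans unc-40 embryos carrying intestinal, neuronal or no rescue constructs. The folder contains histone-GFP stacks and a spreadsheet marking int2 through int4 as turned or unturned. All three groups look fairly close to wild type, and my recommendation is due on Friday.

These calls arise when someone sees stacked nuclei and infers stacked cells. But nuclei can take those positions while their cells stay left and right. My unrescued group should fail almost universally in int3 and int4, so this scoring probably conceals any rescue. Before choosing a tissue, I need membrane-labelled cross-sections of every group. I will require both cell boundaries to move the same way around from the dorsal and ventral midlines, leaving one cell above the other. I will also follow left/right identity by time-lapse, because a reversed turn is not rescue.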